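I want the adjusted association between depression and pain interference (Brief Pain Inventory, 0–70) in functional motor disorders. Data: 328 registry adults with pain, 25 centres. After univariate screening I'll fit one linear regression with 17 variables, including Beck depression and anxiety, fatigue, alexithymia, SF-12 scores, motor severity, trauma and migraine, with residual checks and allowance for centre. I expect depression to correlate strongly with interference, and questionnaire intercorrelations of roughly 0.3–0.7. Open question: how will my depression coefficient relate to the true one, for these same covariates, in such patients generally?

My coefficient responds to the part of the Beck score that the other covariates don't predict, so I first wonder whether enough remains. With correlations of 0.3 to 0.7, I'd guess a variance inflation factor of two to three. With 328 patients, that gives a standardised standard error of roughly 0.06 to 0.07. The overlap costs precision without biasing the estimate.

Could screening manufacture the signal? It inflates coefficients that barely qualify, but depression should pass almost every time. Important confounders will probably pass too, so I expect little distortion.

What if depression itself contributed nothing? Shared reporting style and somatic Beck items, such as poor sleep, could still leave a positive coefficient, although adjusting for fatigue, anxiety and SF-12 absorbs much of that. This limits causal interpretation, but it is also part of the population association between these scores, which is my target.

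I therefore expect my coefficient to be approximately unbiased for the true one with these same covariates, within roughly 0.13 standardised units either way at 95% confidence, for patients like those in the registry. It will probably be much smaller than the crude association, as the true adjusted coefficient will be.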